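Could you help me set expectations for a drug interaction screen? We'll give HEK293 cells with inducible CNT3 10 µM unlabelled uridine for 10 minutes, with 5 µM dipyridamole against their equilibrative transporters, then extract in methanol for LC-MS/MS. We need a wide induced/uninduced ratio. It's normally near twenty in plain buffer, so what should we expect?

Expect it to depend on exit as well as entry, because you're inferring traffic from one compartment's contents while closing a two-way route. Contents mislead whenever departure changes. Mouse macrophages with less of a fat transporter on their surface can take up more fat, possibly because some transporter has moved inside, where the stain misses it.

Your compartment is the cell, and mass spectrometry counts its own uridine along with yours. Dipyridamole may keep that uridine from leaving the controls, narrowing your screening window. The explanation is untested, but the effect is known: the induced signal roughly doubles and the control nearly quadruples, leaving a ratio near nine.

Start instead with 50 nM nitrobenzylthioinosine (NBMPR), which blocks only ENT1, keeps controls low and should give a little over twenty. Before screening, compare no inhibitor, NBMPR and dipyridamole, each with substrate-free blanks, and choose by measured ratio. Repeat that for any new substrate, since with gemcitabine dipyridamole comes out best.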